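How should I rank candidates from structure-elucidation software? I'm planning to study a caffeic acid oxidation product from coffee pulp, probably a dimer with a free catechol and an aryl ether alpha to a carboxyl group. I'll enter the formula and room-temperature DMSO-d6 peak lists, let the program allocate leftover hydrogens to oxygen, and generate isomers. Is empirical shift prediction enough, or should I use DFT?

Look first at the leftover hydrogens. Filling a category by subtraction sweeps every detection failure into it, and NMR can miss individual nuclei when internal motion broadens their lines.

In the related salvianolic-type acids, aromatic and oxymethine protons can disappear in DMSO-d6 amid otherwise sharp peaks, though motion is just the presumed cause. If your dimer does likewise, the program will turn C–H into OH and build over-substituted rings. Neither ranking method can select a structure that was never generated.

Enter your C–H count as a minimum, as you should for those acids, and test it. Integrate the exchangeable signals, spike the tube with a few microlitres of D2O, and add any newly visible C–H peaks to your list. If the formula still won't balance, collect warm HSQC and HMBC, beginning around 328 K. Fix the ring substitution and rank candidates only with those completed lists.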